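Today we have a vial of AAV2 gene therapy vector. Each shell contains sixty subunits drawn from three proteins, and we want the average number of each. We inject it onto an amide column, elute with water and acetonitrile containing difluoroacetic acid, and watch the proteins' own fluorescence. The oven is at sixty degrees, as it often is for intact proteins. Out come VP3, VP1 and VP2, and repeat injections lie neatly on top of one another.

Before you count anything, turn that oven down to twenty-five and inject again. Why? In this kind of chromatography, HILIC, proteins partition into a water-rich layer on the packing. That process is thought to release heat, so warming loosens their hold. VP1 and VP2 were close already, and now they run into each other. Your software draws its dividing line and hands a share of VP1 to VP2. You can lose about half of the VP1-to-VP2 ratio and get the wrong winner. And those neat overlays? They show only that the software makes the same cut every time.

So run cool, keep the gradient shallow, and wait for the later peaks. Then divide each area by the protein's number of tryptophans, take its fraction of the corrected total, and multiply by sixty.

Now, twenty-five is a starting point resting on slender evidence. Try forty-five and sixty alongside it, and choose by resolution while watching recovery and carryover. Get a second opinion from intact mass spectrometry. If you can neither separate the pair nor check them independently, report them together.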